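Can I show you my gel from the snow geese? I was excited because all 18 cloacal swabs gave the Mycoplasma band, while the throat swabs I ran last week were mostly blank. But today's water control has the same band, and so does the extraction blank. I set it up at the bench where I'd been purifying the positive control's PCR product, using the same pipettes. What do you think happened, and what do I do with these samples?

From your description, this is almost certainly carryover of the positive control's PCR product from the bench or pipettes. With both blanks positive, none of the 18 results can be counted, but your samples may well be fine.

- Discard the opened water, primer and master mix aliquots. Clean surfaces with fresh 10% household bleach for ten minutes, then rinse, as ethanol will not destroy DNA.
- Set up in a separate area with filter tips and pipettes that have never handled PCR product.
- Run several water controls with fresh reagents, plus the old extraction blank, before using more sample.
- If all are clean, rerun the 18 extracts, adding a dilute positive control last.
- If only the extraction blank is positive, assume the extracts are contaminated and re-extract from leftover material or duplicate swabs with fresh reagents.
- If the water is still positive, replace the primer stocks and move to another room. A PCR targeting a region outside the old amplicon can also rescue contaminated extracts.

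Sequence a few positives from the clean run and compare them with your control, since a different sequence supports real carriage. Don't give up on the result yet: goose mycoplasmas favour the cloaca, so cloacal positives with mostly blank throat swabs would be quite plausible.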